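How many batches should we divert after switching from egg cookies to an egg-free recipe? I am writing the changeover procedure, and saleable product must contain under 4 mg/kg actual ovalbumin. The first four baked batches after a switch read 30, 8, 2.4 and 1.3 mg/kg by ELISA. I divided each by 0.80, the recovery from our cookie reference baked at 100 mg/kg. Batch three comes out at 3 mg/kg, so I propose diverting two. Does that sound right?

Best answer: Your cutoff depends on the lowest readings, where that correction is least trustworthy. Recovery of baked egg can decline with concentration, making the line appear to clear faster than it does. Expect that a few mg/kg might recover only about 40%. Batch three would then contain 6 mg/kg, and even batch four would be close to the limit. That percentage is thinly supported, so use it only as grounds for holding both.

Before fixing the number, dose clean dough with a dilute egg premix and bake references at 0, 2, 4, 8 and 20 mg/kg, calculated on finished weight. Add a higher level if you need batch one's content. Assay replicate extracts together with the changeover samples, then convert each reading by linear interpolation between the references immediately above and below it. Do not extend the curve beneath your lowest dosed reference.

Confirm it with another, independently mixed 4 mg/kg reference. Divert until batches read below that one by more than the measurement uncertainty, and confirm the count over further changeovers.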